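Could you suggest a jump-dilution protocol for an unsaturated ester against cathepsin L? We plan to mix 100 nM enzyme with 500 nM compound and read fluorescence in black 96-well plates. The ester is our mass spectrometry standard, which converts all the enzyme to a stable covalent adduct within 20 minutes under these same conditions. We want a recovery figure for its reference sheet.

A single preincubation imposes a deadline, and deadlines can make slow processes look absent. Sulfonamide-resistant bacteria, for instance, can be missed on two-day plates because their colonies need longer under the drug. Likewise, some mild esters inhibit promptly but take hours to become irreversible, so that early dilution misclassifies them. Those call for comparing 1 and 12 hours against equally aged controls.

That error requires the reaction to be unfinished when you dilute. Yours is complete at 20 minutes, as judged by the adduct itself, so the ordinary hour will do. Preincubate alongside a vehicle control, dilute both 100-fold into substrate at about five times Km, and report the ratio of final rates with the preincubation time.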